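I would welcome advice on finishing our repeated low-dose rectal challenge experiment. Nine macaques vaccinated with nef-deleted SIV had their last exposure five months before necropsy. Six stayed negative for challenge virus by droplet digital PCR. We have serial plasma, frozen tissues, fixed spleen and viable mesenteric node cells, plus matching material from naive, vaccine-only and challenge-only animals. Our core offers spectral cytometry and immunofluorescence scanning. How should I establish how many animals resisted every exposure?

Five months passed after the last exposure, which is ample time for an infection to be suppressed below detection, even by digital PCR. Because your vaccine lacks intact Nef, that protein and the T cells that remember it can reveal infections your droplets miss.

1. Complete the PCR for each strain on serial plasma, tissue DNA and cell-associated RNA, reserving live cells. Compare anti-p27 titres before and after the exposures. A rise supports overt infection, although a controlled one may leave titres flat.

2. Order Nef 15-mers overlapping by 11, omitting anything the vaccine can encode. This choice is critical, because a retained fragment could make vaccination look like infection. Verify that the deletion has not been repaired, since repair invalidates the approach.

3. Incubate node cells with peptides at 5 µg/ml for about 14 hours, with costimulation and a secretion inhibitor. Read CD3, CD4, CD8, IFN-γ, TNF-α and IL-2 on the spectral instrument.

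4. Subtract the medium-only percentage from the stimulated percentage for each cytokine combination. Begin with a 0.01% threshold, raising it if events are scarce or if vaccine-only or pre-challenge cells exceed it.

5. Scan spleen stained with an antibody specific for wild-type Nef, scoring coded slides against your three control groups. Signal may be diffuse with few foci, so account for autofluorescence. Test T cells even where slides are blank, as memory can outlive protein.

6. Report confirmed challenge viraemia as overt superinfection. Give aviraemic animals with reproducible Nef responses, staining or trace challenge nucleic acid their own category, probable controlled or cleared infection. Reserve "no evidence of infection" for valid negatives throughout without an antibody boost. Otherwise negative animals with gaps or borderline readings are indeterminate.

Supporting evidence is sparse and error rates are unknown, so lean on your vaccine-only controls and on agreement between assays. Traces do not establish continuing replication, and their absence does not prove that every exposure was blocked.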